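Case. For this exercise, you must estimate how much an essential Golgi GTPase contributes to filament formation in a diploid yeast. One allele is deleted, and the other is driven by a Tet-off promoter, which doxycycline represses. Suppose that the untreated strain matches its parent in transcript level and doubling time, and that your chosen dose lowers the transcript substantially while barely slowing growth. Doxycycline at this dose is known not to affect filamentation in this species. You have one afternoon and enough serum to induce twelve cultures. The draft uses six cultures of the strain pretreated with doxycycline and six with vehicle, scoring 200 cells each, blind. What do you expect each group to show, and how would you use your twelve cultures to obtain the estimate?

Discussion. Filament growth demands sustained polarised secretion, so the straightforward expectation is plentiful filaments with vehicle and fewer or shorter ones with doxycycline. A direct drug effect is excluded by what you know, and general sickness is unlikely when growth barely slows. Blind scoring of 200 cells per culture is ample.

That comparison estimates the GTPase's contribution only if the vehicle group filaments normally, however. The strain matches its parent in transcript and doubling time, but neither measurement tests filament formation in serum.

Could it bud normally and still filament badly? It has one allele under a foreign promoter. If the parent raises expression on induction, or the Tet promoter weakens in serum, a supply sufficient for budding could fall short just when secretion must be concentrated at a growing tip. Equal transcript also need not mean equal protein, since promoter replacement usually changes the untranslated leader. From background knowledge, filamentation in Candida, which this resembles, is often sensitive to gene dosage even when growth is unaffected.

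The matching transcript makes a normal baseline quite possible, so this remains a risk. Yet if both groups filamented poorly, their small difference would suggest that the GTPase hardly matters, when the process might actually be extremely sensitive to it. Six replicates per group could not reveal that mistake, whereas the parent could.

I expect the parent to filament strongly and am fairly confident that the treated strain will do worst. The untreated strain is the uncertain one, and I would not be surprised to find it well below the parent.

Use four cultures of the parent with vehicle, four of the strain with vehicle and four of the strain with doxycycline, induced together and scored blind, with cultures as the replicates. If the vehicle groups agree, report the drop with doxycycline as the effect of partial depletion. If they differ, report both gaps, treating the drug effect as a probable underestimate and the gap from the parent as a strain defect plausibly caused by altered GTPase supply.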